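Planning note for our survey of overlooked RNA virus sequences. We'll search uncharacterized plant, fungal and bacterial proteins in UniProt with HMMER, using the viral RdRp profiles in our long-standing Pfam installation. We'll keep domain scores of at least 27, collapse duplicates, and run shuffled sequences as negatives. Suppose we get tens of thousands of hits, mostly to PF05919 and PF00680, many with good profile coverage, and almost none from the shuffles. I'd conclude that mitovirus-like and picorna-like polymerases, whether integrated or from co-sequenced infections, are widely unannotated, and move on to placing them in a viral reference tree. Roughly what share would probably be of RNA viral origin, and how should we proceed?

A score of 27 with nearly empty shuffled controls makes chance matches and simple compositional bias unlikely explanations for so many hits. Shuffling destroys all homology, however, so it cannot reveal matches to real proteins from a related family.

These genomes contain such relatives, and they copy themselves. Retrotransposons accumulate in enormous numbers in plants and many fungi, while bacteria and organelles carry group II introns. Their reverse transcriptases share the polymerase palm fold and catalytic aspartate motifs with viral RdRps, and are often listed as uncharacterized proteins. Copies diverge with age, so collapsing duplicates leaves many behind. Even a small fraction crossing the threshold could outnumber the viral sequences. Good coverage helps less than it seems, because the resemblance can extend across the polymerase core. An old Pfam installation also lacks any later corrections to profile specificity, and a flat cutoff ignores family-specific thresholds.

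Some hits should be authentic. Mitovirus-derived sequences are common in plant mitochondrial and nuclear genomes, making plant PF05919 matches more credible than, for example, bacterial PF00680 matches. Still, RNA viruses do not ordinarily enter DNA assemblies through infection alone, so co-sequencing is a weak explanation for this volume. A purely viral tree would not expose the problem, since it would place reverse transcriptases somewhere, perhaps as apparently novel clades.

The best expectation is that a minority are of RNA viral origin, possibly a tenth or less. Substantial retroelement contamination seems likely, while that fraction is only a rough guess. Before placement, score every hit competitively against current RdRp and reverse transcriptase profiles, retaining those that clearly favour RdRp. Then include reverse transcriptases in the tree, and base the conclusion, separately for each family, on the survivors that group with viruses.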